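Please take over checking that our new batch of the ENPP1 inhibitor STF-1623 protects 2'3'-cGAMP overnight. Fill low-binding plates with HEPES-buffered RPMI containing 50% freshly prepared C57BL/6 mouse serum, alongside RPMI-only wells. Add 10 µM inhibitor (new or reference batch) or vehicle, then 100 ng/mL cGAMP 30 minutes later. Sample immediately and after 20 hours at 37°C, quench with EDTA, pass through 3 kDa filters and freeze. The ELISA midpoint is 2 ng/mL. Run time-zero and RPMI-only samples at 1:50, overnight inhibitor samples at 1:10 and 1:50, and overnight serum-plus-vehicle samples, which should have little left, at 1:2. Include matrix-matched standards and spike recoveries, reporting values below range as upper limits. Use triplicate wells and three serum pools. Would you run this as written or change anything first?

The outcome I would most want to avoid is apparent protection by a batch that does nothing. That could happen if the serum had little ENPP1 activity, or if the phosphate in RPMI slowed the enzyme. However, fresh mouse serum hydrolyses cGAMP readily, and 100 ng/mL is only about 150 nM, a small load for 20 hours. EDTA arrives only at sampling, so the enzyme keeps its metals until then. Any failure to degrade would also be obvious in the serum-plus-vehicle wells.

Could the unequal dilutions create a difference? Intact cGAMP at 1:50 gives 2 ng/mL, exactly the midpoint, while 1:10 puts 20% survival at the same place. Vehicle samples at 1:2 reach the midpoint with 4% remaining. They carry much more EDTA and serum filtrate, which could distort a competitive ELISA, but matrix-matched standards and spike recoveries address that directly. Upper limits keep undetectable values from exaggerating the effect.

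I also wonder whether something else could read as cGAMP. The final products, AMP and GMP, lack the cyclic structure and should contribute little at these concentrations. Inhibitor cross-reactivity would inflate the time-zero and RPMI-only readings relative to vehicle. Losses during handling seem unlikely to mislead, because cGAMP, at roughly 0.7 kDa, passes a filter that retains the enzyme, and the time-zero samples receive the same treatment. Serum binding of inhibitor or breakdown by another enzyme would also affect the reference batch, so neither would wrongly condemn the new one.

Finally, 10 µM is far above the concentration this inhibitor should need, so a somewhat weaker batch could still protect fully. That would matter for a claim of equal potency, but the question is whether this batch protects overnight, which the experiment measures directly at the chosen dose.

I would run this as written. I am fairly confident that the risk of a misleading result is low, because the plausible failures would show up in comparisons already included.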